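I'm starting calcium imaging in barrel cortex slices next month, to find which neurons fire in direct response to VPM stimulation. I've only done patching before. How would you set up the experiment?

I'd use thalamocortical slices, image layer 4 with recurrent excitation suppressed, and verify candidates by patching, since calcium signals alone are too slow to establish direct input.

Cut 400 µm slices at the Agmon and Connors angle, starting with mice around P14 to P21. Pressure-inject Cal-520 AM (roughly 0.5 mM, with Pluronic) and allow 45 to 60 minutes. In older animals, GCaMP usually works better. Image at 30 Hz or faster at 32 °C, ideally with two-photon.

Place a bipolar electrode in VPM and confirm a short-latency layer 4 field response before loading, because many slices lose the connection. Give single 100 µs pulses every 20 seconds, spanning about 10 to 150 µA, with 20 trials at each useful intensity. Use no more current than you need, to limit antidromic activation of layer 6.

Then repeat in 4 mM calcium and 4 mM magnesium to reduce polysynaptic firing, checking that the early field response is preserved before readjusting the current. In auditory slices, network bursts can start at lower currents than direct spikes. Barrel cortex may differ, so if you get bursts, check cell-attached that turning the current down doesn't also lose the early spikes.

Patch some reliable responders, looking for EPSCs at about 2 to 4 ms with jitter below 0.5 ms. Record cell-attached first to check that you can detect single spikes optically.

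If connections are poor or antidromic activation persists, express ChR2 in VPM and use a red indicator.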